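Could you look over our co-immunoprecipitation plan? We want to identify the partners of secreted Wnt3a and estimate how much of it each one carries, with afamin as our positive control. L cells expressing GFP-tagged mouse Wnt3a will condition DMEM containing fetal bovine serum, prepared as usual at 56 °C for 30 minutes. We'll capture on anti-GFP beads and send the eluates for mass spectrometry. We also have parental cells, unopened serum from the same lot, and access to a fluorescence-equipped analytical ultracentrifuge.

Make the pull-down medium with unheated serum. Preheating at 56 °C reduces afamin-bound Wnt3a in this system, so your plan risks weakening the positive control and understating afamin's share before the beads are even added. The effect of exactly 30 minutes has not been established, and the following steps will tell you whether your routine matters.

1. Divide one serum lot in two. Heat half by your normal procedure and leave the rest unheated.

2. Condition media in parallel, using FluoroBrite DMEM with 8% of either serum. Include parental cells in each condition.

3. Take a sample of each harvest, without adding detergent or concentrating it, and sediment it at 42,000 rpm and 20 °C with fluorescence detection.

4. Fit a c(s) distribution. Measure the medium's viscosity η and density ρ, and calculate s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and w denotes water at 20 °C.

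5. Identify the background near 4.2 S in the parental medium, so that you do not count it as free Wnt3a. Express the afamin complex near 7.0 S and the high-molecular-weight assemblies, from about 9.6 S upward, as fractions of the total area. With unheated serum, expect roughly a third and a half, respectively.

6. Compare the 7.0 S fractions. If the complex holds after heating, you can keep your routine. If it falls, use unheated serum or add purified human afamin during culture, titrating the dose. If you cannot get instrument time, simply use unheated serum.

7. Immunoprecipitate from the chosen medium, with matching parental medium as the control for nonspecific binding. Do not remove the large assemblies as inactive debris, because they can signal and belong in your account of secreted Wnt3a.

Use mass spectrometry to identify the partners, and take afamin's share from the 7.0 S area of that same harvest.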